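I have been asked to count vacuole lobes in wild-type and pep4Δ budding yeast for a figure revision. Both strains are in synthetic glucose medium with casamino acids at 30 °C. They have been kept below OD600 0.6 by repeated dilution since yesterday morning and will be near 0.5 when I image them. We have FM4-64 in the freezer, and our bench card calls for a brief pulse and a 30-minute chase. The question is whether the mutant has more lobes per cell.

I should use the usual 30-minute chase for both strains. The dye enters at the plasma membrane and passes through endosomes on its way to the vacuole, and half an hour ordinarily covers that journey in growing cells.

The pep4Δ genotype did make me pause. In early stationary phase, delivery slows so much that wild type needs a chase of about 3 hours. At that stage pep4Δ and atg15Δ cells are slower still, often keeping surface and punctate signal at 3 hours, so each strain needs its own pilot. Otherwise, dye in transit could be counted as extra lobes.

My cultures, however, have stayed below OD600 0.6 since yesterday. They are in log phase, and the long chase is not meant for them. It would cost an afternoon and let them grow well past the intended density.

My plan is as follows.

1. I will check the OD600 and start staining about 45 minutes before my microscope booking, which leaves time for the washes.
2. I will pulse an aliquot of each strain with 2 µM FM4-64 for 5 minutes at 30 °C.
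3. I will pellet the cells gently, wash out the dye and resuspend them in warm growth medium.
4. I will chase for 30 minutes at 30 °C with shaking.
5. I will take fluorescence stacks and transmitted light images with the same settings for both strains, checking as always that the red rims match the vacuoles.
6. I will hide the strain names, count lobes per cell and compare the distributions across independent cultures.

The bench card can be followed as written. In the figure legend I will give the growth phase alongside the chase time, so that anyone repeating the work knows which conditions it applied to.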